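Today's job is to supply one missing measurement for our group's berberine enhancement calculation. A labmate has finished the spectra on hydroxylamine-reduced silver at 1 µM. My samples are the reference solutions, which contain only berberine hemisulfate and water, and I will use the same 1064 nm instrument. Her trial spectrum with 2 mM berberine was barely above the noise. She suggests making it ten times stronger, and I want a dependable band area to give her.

My first thought is whether more berberine could make things worse. It can when berberine is the sole aggregating agent for this silver. In that case the response goes from nothing at 0.1 µM to a narrow peak around 1 µM, then falls severalfold at 10-100 µM. Finding that peak means watching how strong the 700 nm extinction band becomes, because calculated coverage and the simple appearance of aggregates do not locate it.

But my tubes contain no silver. There are no particles to aggregate, and ordinary Raman intensity should be roughly proportional to the dissolved concentration. Her suggestion is right, so I will make the stronger solution.

First, I will prepare 20 mM berberine, calculated as the cation and allowing for any water of hydration on the label. I will make sure it dissolves completely, since suspended crystals would spoil the relation between concentration and intensity.

Second, I will use her cell, laser power and collection geometry. If I need a longer acquisition, I will put both measurements on the same intensity scale.

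Third, I will record a water blank and several sample spectra, subtract the background and integrate the band corresponding to her 1242-1308 cm⁻¹ window. Agreement between successive spectra will show that the sample is stable in the beam.

Fourth, I will measure a twofold dilution as a routine linearity check. I expect about half the area, and will use the measurement if area divided by concentration agrees within the noise.

Finally, I will calculate (I_SERS/c_SERS)/(I_Raman/c_Raman), using her area and concentration for the SERS terms and mine for the Raman terms. Both concentrations must be in the same units, so 20 mM goes in as 20,000 µM. The large difference between them is expected, because the unenhanced measurement needs far more molecules to produce a usable spectrum.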